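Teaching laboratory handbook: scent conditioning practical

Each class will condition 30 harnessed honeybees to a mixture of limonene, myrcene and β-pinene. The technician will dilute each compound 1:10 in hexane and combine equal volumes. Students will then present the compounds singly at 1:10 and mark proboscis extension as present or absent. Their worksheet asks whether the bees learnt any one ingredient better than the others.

The class's scores arise because a bee that has received sugar with a scent extends her proboscis to that scent, and often to its ingredients. Such scores can mislead when one of these compounds is trained at 1:10 and the others at 1:100. The stronger one is learnt best, which shows in an opening test at 1:1000 but disappears in later tests at the training dilutions.

Here all three stocks are 1:10. After this training, the compounds draw similar responses even at 1:1000, where they all fall below the blend together. An extra dilute round has no favourite to uncover, so the ordinary procedure applies.

1. Load 5 µl of solution onto filter paper for each odour source, so that doses are consistent between benches.
2. Present the blend for 6 seconds and feed 1 M sucrose during the last 3. The scent then predicts the food.
3. Give three such trials ten minutes apart and a fourth the next morning, to establish the memory and refresh it before testing.
4. Offer each compound at 1:10 without sugar, so that extension reflects the odour. Vary the order among bees to keep any compound from always coming last.
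5. Between tests, present the blend with a reward lasting 0.5–1 second. This keeps the bees responding.
6. Analyse only bees that respond to the blend every time during testing, since a bee that has stopped responding says little about an ingredient.
7. Compare each compound with the blend by McNemar's test, which suits paired yes/no scores. Use 0.05/3, about 0.017, to allow for three comparisons.
8. Set the three response rates side by side, because a claim of unequal learning needs a difference among the compounds. If they are alike, have students conclude that the bees showed no favourite.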